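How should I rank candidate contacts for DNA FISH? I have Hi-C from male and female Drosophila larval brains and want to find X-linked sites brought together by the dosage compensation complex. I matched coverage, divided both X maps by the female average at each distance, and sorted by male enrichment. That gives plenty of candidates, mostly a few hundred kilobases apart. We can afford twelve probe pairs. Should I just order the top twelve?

Fix the expected values first. The female X pairs with its homolog, whereas the male X is alone and probably more flexible. Simulations predict that this gives relatively more distant contacts even with unchanged chromatin states. Your female denominator can therefore promote ordinary distant pairs, however well coverage is matched. A slope difference of 0.1 tilts enrichment by about a quarter between 50 and 400 kb.

Divide each balanced map by its own X median at each separation, then compare the sexes again.

Next, build a pairing control. Model the X as a self-avoiding, semiflexible chain of 10 kb beads labelled by state. Start two copies together, tethering about 100% of active, 75% of Polycomb and 50% of other beads. Run it again with the copies apart and untethered, changing nothing else. Count contacts within 160 nm over a few hundred trajectories, and process these maps like your data.

Favour reproducible candidates whose enrichment exceeds what unpairing produces at similar distances and states. This control rests on one model, which only partly explains strong male X contacts, so survivors still need a test of dependence on the complex.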